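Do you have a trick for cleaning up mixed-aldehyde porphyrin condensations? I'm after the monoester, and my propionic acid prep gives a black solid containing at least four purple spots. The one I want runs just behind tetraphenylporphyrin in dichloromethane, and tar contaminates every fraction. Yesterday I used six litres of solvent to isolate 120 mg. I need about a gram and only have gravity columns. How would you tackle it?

I'd remove the tar first, then hydrolyse the mixture, since the monoacid separates easily from tetraphenylporphyrin.

1. Wash the solid with methanol until the washings are pale.
2. Filter through a short, wide silica plug in dichloromethane, collecting all the porphyrins together.
3. Reflux overnight in THF/methanol with excess 2 M KOH, acidify to pH 4, extract and wash with water.
4. On a short column, flush off tetraphenylporphyrin with dichloromethane, then elute the monoacid with 2 to 5% methanol. Diacids follow later.
5. Re-esterify with your alcohol, EDC and DMAP.

If you'd rather preserve the ester, dry-load after step 2 and run 1:1 dichloromethane/hexane, recycling the solvent. Expect roughly 5% yield from 3:1 benzaldehyde to ester aldehyde, so a gram needs about 120 mmol of pyrrole.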